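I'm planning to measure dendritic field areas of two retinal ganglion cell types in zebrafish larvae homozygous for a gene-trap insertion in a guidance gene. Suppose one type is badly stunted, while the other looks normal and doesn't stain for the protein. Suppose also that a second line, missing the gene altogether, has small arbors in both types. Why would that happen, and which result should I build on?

**Best answer:** This pattern is known for Sema6a in mouse retina, where a trap spares OFF starburst arbors that deletion shrinks by nearly half, and staining can miss their protein. The trap probably remains partly functional, but background, age or sampling might account for it. Your fish need their own test. Verify protein loss in the deletion, then compare both mutants with wild types under matched conditions. Revisit expression using whole-cell stacks plus a tagged allele or single-cell sequencing. If the deletion still gives stronger defects, build on that line.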